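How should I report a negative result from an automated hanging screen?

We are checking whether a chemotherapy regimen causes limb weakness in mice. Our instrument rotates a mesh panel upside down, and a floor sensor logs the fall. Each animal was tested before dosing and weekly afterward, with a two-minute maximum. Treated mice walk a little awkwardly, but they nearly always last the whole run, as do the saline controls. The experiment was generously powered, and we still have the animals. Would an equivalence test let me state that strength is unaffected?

It would only support equivalence in time on that screen. Mesh offers holds everywhere and never requires a mouse to move. An impaired animal can settle in place, hang from hooked hind paws and brace with its tail, and your sensor will log the same time as for one that roams freely. The maximum hides further differences. Adding mice or weeks fixes neither problem.

The most useful change is a task in which the mouse has to pull up its hindquarters and travel.

1. Secure a metal rod of 3 mm diameter, too narrow to walk on, between two posts. It should span about 90 cm, roughly 60 cm above a padded surface.
2. Let the mouse take hold, release it, and time it for up to 60 seconds. Run three trials.
3. Note whether it gets its hind paws up, moves along and reaches a post. Reaching a post is a success, however quickly it happens. Expect healthy mice to shuffle along underneath and impaired mice to hang by their front paws.
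4. Compare groups trial by trial, since controls may improve while impaired mice do not. Use Welch's test, or a time-to-fall analysis with successes censored if there are many.
5. Put a camera on your screen, with feet and tail in view. Compare time spent moving, paw hooking and tail wrapping between groups.
6. Verify that most saline mice manage the rod after practice and that the times agree with the footage. Foot slips on a beam make a good cross-check.

The evidence for this behavior is observational and comes from one mutant line, so your videos will tell you whether it occurs after your regimen. The rod also taxes coordination and trunk control, so a deficit would not isolate muscle force. Without these additions, report similar screen times, explain that compensation or the time limit could mask weakness, and leave strength open.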